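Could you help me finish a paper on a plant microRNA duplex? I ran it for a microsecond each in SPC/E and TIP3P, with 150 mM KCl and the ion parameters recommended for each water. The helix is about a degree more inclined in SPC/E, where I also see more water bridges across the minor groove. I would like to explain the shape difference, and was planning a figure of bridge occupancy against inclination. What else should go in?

Your two systems also contain different potassium models, and those are the likely main cause. The SPC/E version binds the major groove and phosphates more, even at the same 150 mM. Bridges could simply follow the resulting shape, so your figure cannot separate the causes.

Add SPC/E with the TIP3P ions and TIP3P with the SPC/E ions, purely as diagnostic controls. Keep box size and ion numbers equal, replicate all four systems, and omit two pairs at each end when averaging inclination.

Within each water, subtract the inclination with TIP3P ions from that with SPC/E ions. The mean of these two differences is the ion effect, and the remainder of your original gap is the water effect. If the two differences disagree beyond replicate noise, report an interaction.

Then count K⁺ within the first minimum of the distribution of distances to the nearest RNA atom, near 3.5 Å. Credit the ions if both binding and inclination follow the ion set. Evidence across duplexes is thin, so let your own controls decide.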